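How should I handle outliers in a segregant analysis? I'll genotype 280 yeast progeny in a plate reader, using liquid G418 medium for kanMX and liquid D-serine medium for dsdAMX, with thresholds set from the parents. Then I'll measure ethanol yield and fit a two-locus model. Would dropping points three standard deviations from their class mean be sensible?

Best answer: Outliers are defined relative to a class, and your classes come from an indirect readout. When that readout errs, a good measurement can look aberrant because it is filed in the wrong place. Trimming removes the conspicuous cases and leaves the rest. Here, undetected D-serine miscalls would blur the yield differences, so you could underestimate that deletion's effect while discarding valid data.

On agar, dsdAMX calls can be wrong much more often than antibiotic calls, and parents and segregation ratios may not reveal it. The evidence is modest and the cause unknown, so I can only suspect the same in liquid.

Find out before filtering. Type that locus in all 280 stocks with a PCR giving different sizes for the deleted and native alleles. Tabulate the results against your reader calls, checking errors in both directions, and retest mismatches from single colonies. Only then inspect residuals, using the confirmed classes.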